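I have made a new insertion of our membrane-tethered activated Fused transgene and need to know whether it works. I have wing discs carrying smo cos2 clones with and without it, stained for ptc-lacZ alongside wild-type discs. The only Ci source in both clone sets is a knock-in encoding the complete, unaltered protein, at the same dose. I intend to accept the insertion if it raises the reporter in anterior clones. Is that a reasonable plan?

Yes, go ahead. Clones lacking Cos2 become misleading when Ci is missing a cluster of Fu sites, because a working kinase can then leave activity unchanged or lower it. Your knock-in encodes unaltered Ci, so every site is present and Fu should stimulate it strongly. Divide each clone's ptc-lacZ intensity by the anterior-posterior border intensity of your wild-type discs. Subtract the mean without the transgene from the mean with it, and test the difference. A clear rise, roughly a doubling to about border level, shows that your insertion works.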